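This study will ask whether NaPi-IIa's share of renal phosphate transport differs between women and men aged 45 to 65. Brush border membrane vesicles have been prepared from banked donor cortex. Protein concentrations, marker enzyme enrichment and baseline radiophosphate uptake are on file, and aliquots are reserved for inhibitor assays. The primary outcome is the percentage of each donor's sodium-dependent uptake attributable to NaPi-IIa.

The primary outcome will be defined by sensitivity to the selective inhibitor BAY-767. The published NaPi-IIa inhibitor LC-1 is unsuitable for this purpose because it additionally blocks NaPi-IIb/c, raising human estimates by approximately 20–40 percentage points. It will be run alongside to resolve the secondary outcomes.

Concentrations will be chosen from vesicle titrations spanning 1 nM to 100 µM. Triplicate ten-second uptakes will be measured at 25°C and pH 7.4 in 1% DMSO. NaCl-minus-KCl differences will define V (vehicle), S (BAY-767) and P (LC-1). Three values per donor will be compared between sexes.

- The primary outcome, NaPi-IIa, equals 100 × (V − S)/V.
- Combined NaPi-IIb/c equals 100 × (S − P)/V.
- Unidentified non-SLC34 transport equals 100 × P/V.

Preparations will be flagged if V ≥ S ≥ P fails beyond error, or if either compound affects sodium-independent phosphate or sodium-dependent leucine uptake. Shares will be marked provisional if titrations lack plateaus. Conclusions will not extend to reabsorption in vivo.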